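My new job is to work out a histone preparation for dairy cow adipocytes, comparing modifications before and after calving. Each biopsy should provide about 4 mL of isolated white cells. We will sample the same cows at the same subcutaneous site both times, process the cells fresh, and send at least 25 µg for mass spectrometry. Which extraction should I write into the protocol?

Differences among animals and fat depots would ordinarily top the list, but we are holding both constant.

What strikes me is how little target there will be, in a bulk made mostly of something easy to remove. The instinct with such material is to clean it up first. Yet each added fractionation is another chance to lose the target, and the extraction may be selective enough alone.

My instinct would be to prepare nuclei. In human white adipocytes, though, direct acid extraction can return two to three times as much protein and still be about 60–70% histone. That finding has a narrow base and no established explanation, so I can only suspect that it extends to cattle. If it does, preparing nuclei could leave a biopsy short and cost me that cow's pair. Cells also shrink after calving, so I should check both stages.

My first choice is to homogenize whole cells in 0.33 M sulfuric acid and remove the oil afterwards. I'll start with one packed-cell volume, five Dounce strokes and 10 minutes at 250 × g. Everything beneath the oil, pellet included, gets 2 hours of rotation at 4°C and an hour at 100,000 × g, before I precipitate the supernatant with 25% trichloroacetic acid. On practice cells from each stage, I'll check purity by Coomassie staining and blot extract against whole cells at equal cell equivalents. I'll adopt the method if histones dominate and I recover nearly all the H3 and at least 70% of the H2B.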